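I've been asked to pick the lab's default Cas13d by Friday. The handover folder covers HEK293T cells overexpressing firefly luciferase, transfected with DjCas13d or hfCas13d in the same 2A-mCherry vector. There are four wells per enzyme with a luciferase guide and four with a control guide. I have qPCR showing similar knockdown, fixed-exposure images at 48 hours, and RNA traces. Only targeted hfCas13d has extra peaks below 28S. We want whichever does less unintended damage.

Traces like these arise when an enzyme, activated by its target, also cuts ribosomal RNA. That may be a substrate preference of CasRx and its derivatives, including hfCas13d. DjCas13d can spare rRNA while disturbing hundreds of genes, so the traces could give me the order backwards. I won't even use them to strike a candidate.

What I need is the fate of a bystander message, and the images already hold one, since no guide targets mCherry. I'll subtract background and calculate, separately for each enzyme, retention = mean red signal with the luciferase guide / mean red signal with its control guide. Knockdown is comparable, so retention nearest one wins, provided the enzyme-by-guide interaction in a two-way ANOVA supports the difference. I expect hfCas13d, though it may lose some signal too.

I'll also blot a shared tag in control wells. Unless the dirtier enzyme is already less abundant, I'll titrate it down and repeat. Loss of Cas13 itself on targeting is too unreliable to score. A tie goes to triplicate RNA-seq.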